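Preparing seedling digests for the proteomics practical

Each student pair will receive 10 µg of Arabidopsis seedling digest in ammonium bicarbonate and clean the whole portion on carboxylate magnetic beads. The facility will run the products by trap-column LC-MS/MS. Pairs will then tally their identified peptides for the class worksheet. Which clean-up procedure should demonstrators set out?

Nanogram portions of this digest lose identifications in plain bead clean-up (SP2), and on a trap system they benefit from mixed-length polyethylene glycol (PEG) added first. These portions are 10 µg, where that addition raises signal without raising the tally.

1. Adjust each portion to 15 µL, so that everyone reaches the same solvent ratio.
2. Mix in 6 µL of beads at 50 µg/µL, then 399 µL acetonitrile, to bind the peptides.
3. Collect the beads magnetically and discard the liquid, which holds unbound material.
4. Rinse twice with 500 µL acetonitrile to remove contaminants while the peptides stay bound.
5. Release the peptides with two 54 µL volumes of 2% acetonitrile, and pool them to keep what each recovers.
6. Make up all final vials alike, with the recipe's 0.001% PEG 20,000, so that vial conditions do not differ between pairs.

Set out the standard SP2 reagents and have the class add nothing ahead of the beads.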